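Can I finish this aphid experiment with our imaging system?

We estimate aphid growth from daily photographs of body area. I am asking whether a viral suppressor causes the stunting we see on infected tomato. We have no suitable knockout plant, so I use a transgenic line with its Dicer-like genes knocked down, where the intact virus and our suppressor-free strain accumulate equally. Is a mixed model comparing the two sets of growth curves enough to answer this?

Comparing curves at equal titer is the customary analysis, but a camera cannot tell whether a small aphid has eaten less or been poisoned. Like a knockout, your knockdown could change which of those happens. Overlapping curves could therefore conceal an active suppressor.

Add the parental tomato, and test mock inoculation and both viruses in each line, with titers verified. Follow at least 24 day-old nymphs per group for five days. Calibrate area against mass, then use (ln final mass − ln starting mass)/days. Next, put them on uninfected parental plants and keep imaging, comparing their rates with those of transferred mocks from the same line. Also wire about 15 fresh adults per group for 12-hour electrical penetration recordings.

Less time ingesting phloem, followed by restored growth, indicates deterrence. Normal or extra ingestion with lasting stunting suggests toxicity. The remaining patterns are inconclusive.

Most importantly, see which knockdown treatment resembles intact infection of the parent. If the suppressor-free strain does, that response can be triggered without the suppressor. This reasoning rests on limited Arabidopsis work, so let your recordings decide for tomato.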